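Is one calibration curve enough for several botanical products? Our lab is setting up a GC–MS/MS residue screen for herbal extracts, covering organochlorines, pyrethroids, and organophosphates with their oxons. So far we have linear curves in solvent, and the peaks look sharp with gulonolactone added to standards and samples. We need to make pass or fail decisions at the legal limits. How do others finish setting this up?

The usual approach is to trust the protectant to equalise response and assume that any leftover bias is upward, but that can pass noncompliant material. Paraoxon-methyl and fenchlorphos oxon may give only half the expected signal in a herbal extract. Gulonolactone acting with the matrix may be responsible, even while it benefits other compounds. Support for this is limited, so check each product, analyte by analyte.

At levels spanning the limit, run triplicates of a solvent standard (A), a spike added after cleanup (B) and one added before extraction (C). Do this with and without protectant, subtracting unspiked signals. A poor B/A points to calibration or protectant, whereas a poor C/B points to sample preparation.

Keep the solvent curve wherever C/A is 70–120% with RSD of 20% or less. Elsewhere, try omitting protectant, matching the matrix or using standard addition, and confirm with a new spike at the limit. Revalidate everything if the protectant changes.

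Pending those data, double uncompensated readings for these two oxons only, as a provisional estimate, and hold and remeasure lots that then exceed the limit.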